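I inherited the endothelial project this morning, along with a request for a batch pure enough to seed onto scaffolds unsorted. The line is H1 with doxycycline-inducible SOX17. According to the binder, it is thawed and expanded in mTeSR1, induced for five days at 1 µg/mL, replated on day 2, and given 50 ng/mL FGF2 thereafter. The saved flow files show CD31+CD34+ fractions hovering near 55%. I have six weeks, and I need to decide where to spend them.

These cells have only been expanded in mTeSR1, and that catches my eye. Growth medium before induction can shift purity by roughly thirty points, while both doses are already ample, so more titration would probably waste my time. I will give the cells three passages in albumin-free E8 first. The evidence rests on one line and the mechanism is unknown, so I will keep an mTeSR1 culture too, induce both identically, and compare CD31/CD34 co-staining on matched days from 5 to 8. If E8 wins, I will bank the adapted cells.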